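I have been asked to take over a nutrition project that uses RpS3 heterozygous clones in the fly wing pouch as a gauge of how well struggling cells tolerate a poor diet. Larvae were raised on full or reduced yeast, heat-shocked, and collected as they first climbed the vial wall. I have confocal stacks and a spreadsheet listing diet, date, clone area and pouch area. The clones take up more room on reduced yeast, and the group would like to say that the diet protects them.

The spreadsheet has no column for sex. That matters because Minute cells cover much less of the pouch in males than in females, often with little overlap. If the reduced-yeast collections happened to be female-rich, I would see this apparent protection even if food did nothing. I cannot blame an X-linked flippase, since the gap persists with autosomal FLP and neutral clones do not show it.

I will repeat the experiment, sorting larvae by their gonads before dissection and heat-shocking both diets together. Within each sex and batch, I will compare loser area divided by pouch area.

Protection also needs its own measurement. I will stain for apoptosis, image down to the basal side, and score the dying fraction of losers within 8 µm of winners and in clone centres. Border death does not detectably differ by sex. If diet changes coverage but leaves that readout alone, I will suspect growth.

The sex effect rests on one laboratory's work, so I will measure it on each food using brothers and sisters from one vial.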